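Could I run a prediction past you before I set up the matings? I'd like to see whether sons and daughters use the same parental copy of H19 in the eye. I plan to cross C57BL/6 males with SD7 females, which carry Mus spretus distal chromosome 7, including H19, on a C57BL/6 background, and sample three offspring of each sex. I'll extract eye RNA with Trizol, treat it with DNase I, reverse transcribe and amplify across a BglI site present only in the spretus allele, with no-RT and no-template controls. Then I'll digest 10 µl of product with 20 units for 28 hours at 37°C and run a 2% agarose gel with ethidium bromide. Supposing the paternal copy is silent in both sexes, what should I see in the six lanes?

Let's follow the transcript. Each pup gets its spretus H19 from the SD7 mother and its C57BL/6 copy from the father. With the paternal copy silent, the eye contains only spretus transcripts. Dissection can't switch on the silent allele in minutes, and Trizol stops transcription, so that identity is preserved through to the PCR product.

Could BglI cut both alleles, or neither? The site is present only in spretus, and PCR products carry no methylation to block it. Twenty units for 28 hours is a large excess, even if the enzyme fades overnight. Such a long incubation might permit some star activity, but in the proper buffer this should be minor, and there is essentially no paternal product to miscut. With only one allele amplified, we also avoid the mixed duplexes that resist digestion.

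All six lanes should therefore show the same cut spretus pattern: two smaller fragments whose sizes add up to the amplicon, with little or no full-length band and no difference between sons and daughters. The no-RT and no-template lanes should be blank. That would show that both sexes use the maternal copy in the eye.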